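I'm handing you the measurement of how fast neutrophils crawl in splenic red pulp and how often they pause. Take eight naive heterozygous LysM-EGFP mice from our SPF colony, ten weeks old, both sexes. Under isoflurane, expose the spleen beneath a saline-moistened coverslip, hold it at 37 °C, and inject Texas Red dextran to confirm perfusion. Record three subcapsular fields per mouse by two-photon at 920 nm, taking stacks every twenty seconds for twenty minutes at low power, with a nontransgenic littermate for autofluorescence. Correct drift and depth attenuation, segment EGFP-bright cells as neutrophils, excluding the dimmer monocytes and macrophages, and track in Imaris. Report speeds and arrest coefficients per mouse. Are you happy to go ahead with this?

Neutrophils respond within minutes to injury, cooling and poor blood flow, so the main question is whether they are still behaving normally when imaged. Exposing the spleen could disturb them, but the capsule is not cut, the surface stays moist at 37 °C, and dextran confirms perfusion. Some influence of surgery and isoflurane is inherent in this kind of measurement, and nothing here particularly aggravates it.

Once scanning starts, a cell sits in blood-rich tissue that absorbs light, where a burn could draw neutrophils in and then arrest them. Low power at 920 nm for twenty minutes per field makes that unlikely, and convergent swarming would be conspicuous in the recordings.

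Cell identity deserves attention because LysM-EGFP also labels monocytes and macrophages, both plentiful in red pulp. Including them would lower speeds and inflate arrest. However, neutrophils are normally distinctly brighter, and correcting for depth attenuation keeps a deep neutrophil from resembling a shallow monocyte. The nontransgenic littermate shows how much signal comes from autofluorescent macrophages. Naive SPF animals should have few inflammatory cells to blur the distinction, and heterozygotes retain a working lysozyme allele.

Sampling also fits the movement. At a rough crawling speed of 5 to 15 µm per minute, a cell travels about 2 to 5 µm between stacks, less than its own diameter, so tracks should link reliably. Cells swept along in the open circulation will mostly vanish between frames, but they are not the crawling population of interest. Very brief pauses will be missed, which is an ordinary resolution limit, while drift correction prevents stationary cells from appearing to move. The shallow imaging depth is also suitable, because red pulp lies directly beneath the capsule.

I am happy to go ahead as planned. I am fairly confident that the risks of activation and misidentification are small enough for the results to describe subcapsular red pulp neutrophils in anaesthetised mice.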